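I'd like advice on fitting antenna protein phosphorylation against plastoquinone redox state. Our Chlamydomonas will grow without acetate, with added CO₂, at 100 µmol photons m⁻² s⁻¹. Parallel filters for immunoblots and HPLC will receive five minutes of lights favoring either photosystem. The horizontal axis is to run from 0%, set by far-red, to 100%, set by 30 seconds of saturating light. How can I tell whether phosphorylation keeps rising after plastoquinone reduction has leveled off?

Settle the horizontal axis before fitting, because stopping it at 100% could manufacture that very pattern. In one CO₂-supplemented strain grown like yours and lit on filters, five minutes of low white light favoring photosystem II leaves close to two-thirds of total plastoquinone reduced. The saturating reference gives close to half, and blocking plastoquinol oxidation with DBMIB scarcely shifts it. Capping would stack differently reduced samples at one position.

1. Prepare two filters from each replicate culture, keeping handling time equal. Saturate one and give the other five minutes of your most reducing light. If the latter is repeatedly more reduced, your reference does not mark the end of the axis.
2. Obtain F by dividing plastoquinol in an untreated extract aliquot by that in a matching aliquot fully reduced with 5 mM NaBH₄.
3. Try plotting phosphorylation against F first. It is independent of the references, though it does not single out the plastoquinone serving photosynthesis.
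4. Add a plot against 100 × (F − F_far-red)/(F_saturating − F_far-red), and fit with all points beyond 100% left where they fall.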